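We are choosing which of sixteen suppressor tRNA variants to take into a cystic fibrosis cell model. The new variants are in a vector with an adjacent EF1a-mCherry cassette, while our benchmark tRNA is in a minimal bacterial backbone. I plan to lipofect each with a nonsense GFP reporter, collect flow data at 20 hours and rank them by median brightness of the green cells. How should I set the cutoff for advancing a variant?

Put every tRNA in the minimal backbone before choosing a cutoff. Your candidates share their plasmid with a strong Pol II cassette, and your benchmark does not. Such a cassette can suppress Pol III output enough to leave severalfold fewer green cells, sometimes under 2% at 20 hours. Your proposed median could miss this entirely, since the remaining positives can be as bright as usual, with mCherry also looking fine. Switching to percentages alone would unfairly penalize the candidates.

Deliver mCherry on a separate plasmid throughout. Merely changing from tandem to convergent orientation is unlikely to fix the comparison.

The supporting evidence is slim and may not transfer exactly to your vector. Before recloning all sixteen, test the benchmark alone, linked to mCherry and mixed with mCherry. Use equimolar tRNA plasmids, promoterless filler and a no-tRNA background control, reading early and at 20 hours.

Once the mixture checks out, rank variants by the percentage of all live cells that turn green, with intensity as a separate measure. Advance those that consistently exceed the benchmark across independent transfections.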